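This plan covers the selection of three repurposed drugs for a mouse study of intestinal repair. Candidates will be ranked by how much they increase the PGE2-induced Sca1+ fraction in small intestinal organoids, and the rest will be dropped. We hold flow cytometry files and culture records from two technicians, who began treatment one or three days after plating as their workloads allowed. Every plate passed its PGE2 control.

Before ranking, we will separate results by dosing day. Spontaneous YAP activity fades after roughly 72 hours, so drugs that sustain it may enhance only when added early. PGE2 works either way, so passing that control cannot validate a late negative. Although evidence comes from just one compound, no drug will be dropped on Day 3 data alone. Those drugs will be retested with Day 1 addition, Day 2 PGE2 and Day 3 harvest. Ranking will use early-dosed, age-matched wells, scored as (combination − PGE2 alone) − (drug alone − vehicle).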